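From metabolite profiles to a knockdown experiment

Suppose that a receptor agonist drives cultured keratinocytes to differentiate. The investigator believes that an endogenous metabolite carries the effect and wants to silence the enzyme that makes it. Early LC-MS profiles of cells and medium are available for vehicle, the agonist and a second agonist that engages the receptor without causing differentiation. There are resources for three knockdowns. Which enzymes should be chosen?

First rank the metabolites by how specifically they follow differentiation, whatever the sign or size of their change. Using ANOVA and Tukey's test, find those for which the effective agonist differs from both other groups while the ineffective one resembles vehicle. Responses common to both agonists belong at the bottom.

Choosing enzymes behind the greatest accumulations risks spending every knockdown on incidental drug responses. It also overlooks a mediator whose export outpaces its synthesis, lowering its cellular level. Such a molecule may be too dilute to enter the medium's peak table. Therefore, integrate each candidate directly from the raw medium files by mass and retention time, with no intensity cutoff. A rise outside improves its rank, while failure to detect it does not disqualify it.

Next, add the exact leading molecules at several doses and measure differentiation and viability. Select enzymes that make the active ones, checking production with labeled precursors. This strategy has limited experimental support, and a decrease may merely reflect consumption, so complete these checks before committing to knockdowns.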